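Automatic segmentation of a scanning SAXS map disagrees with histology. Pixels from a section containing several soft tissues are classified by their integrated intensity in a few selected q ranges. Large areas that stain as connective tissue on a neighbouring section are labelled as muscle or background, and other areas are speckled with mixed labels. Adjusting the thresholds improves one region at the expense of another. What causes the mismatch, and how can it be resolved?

Most likely, integrated intensity is tracking thickness, density and diffuse background more than tissue type. The classes then overlap, so no threshold can separate them. Work through these in order:

1. Improve the features. Compare averaged curves from confidently identified regions after transmission and background correction. Classify on curve slope, intensity ratios, anisotropy and peak area above a local baseline, such as collagen's fifth order near q = 0.47 to 0.49 nm⁻¹ (the third can overlap muscle peaks).
2. Check orientation and preparation in the large mislabelled areas by summing their 2D patterns locally. Faint arcs call for sector integration. Absent arcs may mean that fibrils point out of the section plane, which rescanning at a tilt can test, or that processing has damaged their order. Technovit 9100 embedding may erase collagen peaks while muscle peaks survive at roughly 1.4 times their native q. If your summed curves confirm this, move the muscle windows and drop the collagen peak features.
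3. Test the speckle by binning 3 × 3 pixels. If it clears, noise is the likely cause. If it persists, the tissues may be mixed, so fit fractions of reference curves.
4. Register the histology using landmarks and a non-rigid transform. Neighbouring sections distort differently, although this mainly explains errors at boundaries.

Then train a simple classifier, such as a random forest, allow an uncertain class, and validate on a separate section. If disagreement remains, stain the scanned section itself, which gives the most direct reference.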